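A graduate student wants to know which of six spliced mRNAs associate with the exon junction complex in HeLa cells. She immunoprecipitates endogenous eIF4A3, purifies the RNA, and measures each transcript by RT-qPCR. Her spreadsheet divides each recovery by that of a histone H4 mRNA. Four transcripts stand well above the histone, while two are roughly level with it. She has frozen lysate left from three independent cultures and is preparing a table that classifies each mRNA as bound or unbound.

The denominator in this spreadsheet is an RNA that eIF4A3 may itself bind. Although splicing deposits the complex, both eIF4A3 and Casc3 crosslink above control levels to intronless RNAs as a class, including histone mRNAs. A reference enriched threefold over true background would make every target's enrichment about threefold too low. The two transcripts level with H4 could therefore be bound.

Background should come from the same amplicon in a matched control immunoprecipitation (IP).

1. Divide each lysate into input, an eIF4A3 IP, and a control IP with an equal amount of matched IgG.
2. Measure all six targets in every fraction. Include H4 and one or two other intronless mRNAs as a weakly bound comparison class, with no-RT controls to detect genomic DNA.
3. Calculate percent input = 100 × f × 2^(Cq_input − Cq_IP), where f is the input volume divided by the lysate volume per IP.
4. For each amplicon, divide the eIF4A3 percent input by the IgG percent input. Report both recoveries, and analyze log ratios across biological replicates.
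5. Where IgG falls below the quantification limit, substitute that limit and report a lower bound. Compare targets by percent input, since tiny denominators give unstable ratios.
6. Repeat after confirmed eIF4A3 depletion, because IgG cannot expose cross-reactivity of the specific antibody. Normalize each condition to its own input. Real signal should fall.

Any ratio to H4 that remains in the table should be labeled as a preference for spliced RNA.

Crosslinking does not establish how large the bias is in this assay, and laboratories differ. Some intronless transcripts look negative in qualitative assays, so the error could be negligible for a given reference and protocol. Accept H4 as a negative only if its recovery is close to IgG and unaffected by depletion.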